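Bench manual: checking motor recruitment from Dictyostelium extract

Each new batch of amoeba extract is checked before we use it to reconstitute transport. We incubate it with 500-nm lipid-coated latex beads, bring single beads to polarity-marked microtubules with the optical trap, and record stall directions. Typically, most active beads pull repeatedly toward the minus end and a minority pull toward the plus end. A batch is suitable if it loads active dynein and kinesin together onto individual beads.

Judge a batch only after testing beads in several orientations. Motors on most of a bead's surface cannot touch the track, so a good batch can look as though it loads just one motor per bead.

1. Use the same bead size for all batches. Larger beads tend to change direction spontaneously, which would distort comparisons.
2. Place a bead, wait about 45 seconds for activity, and note the direction of several stalls. Write these on one row of the worksheet, since together they make one trial.
3. Move the bead up, away from the microtubule and coverslip, and briefly turn off the laser. Free rotation is what gives unseen motors their chance. Keep the bead in sight to avoid catching a neighbour.
4. Trap it again, return to the original microtubule, and fill in a new row. Continue until clear stalls in each direction establish both motors, or until you reach the limit below.
5. Choose that limit so that pⁿ + (1−p)ⁿ, the chance of overlooking a motor, is below 0.05. Here n counts active placements, and p is estimated from the proportion of one-way first placements going plus-ward. A dynein-heavy batch with p = 0.2 needs fourteen, whereas a balanced one needs six. This presumes comparable beads and independent placements.
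6. Assess the batch from first retests. A reversal fraction near 2p(1−p) fits loading of both motors throughout, while no reversals points to separate loading.
7. Verify with a dynein inhibitor that leaves kinesin free, such as ciliobrevin, after confirming that it works on amoeba dynein. Motion should turn plus-ward while the motile fraction holds. Pull on immobile beads, because one locked to the track can conceal a working motor.

The approach rests on simple two-lipid coats and brain motors, so keep a record of reversal rates for this extract. Beads lost before retesting contribute a direction only.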